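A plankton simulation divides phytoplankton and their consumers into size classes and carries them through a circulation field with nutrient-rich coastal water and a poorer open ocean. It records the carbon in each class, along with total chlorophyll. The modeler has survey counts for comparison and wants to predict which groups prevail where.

Give each grazer a feeding threshold that grows with its volume V in µm³, starting from T = 0.012·V^0.27 mmol C/m³.

Simulated biomass is accumulated growth minus losses. Grazing depends on max(F − T, 0), where F is preference-weighted prey, so food below T is safe. Tiny cells compete best for nutrients. Granting them equal shelter can therefore leave diatoms scarcest, even inshore and with believable chlorophyll. It follows that small grazers need lower thresholds, cropping tiny cells while diatoms accumulate. The exponent still lacks experimental confirmation, so check group biomass against the surveys.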